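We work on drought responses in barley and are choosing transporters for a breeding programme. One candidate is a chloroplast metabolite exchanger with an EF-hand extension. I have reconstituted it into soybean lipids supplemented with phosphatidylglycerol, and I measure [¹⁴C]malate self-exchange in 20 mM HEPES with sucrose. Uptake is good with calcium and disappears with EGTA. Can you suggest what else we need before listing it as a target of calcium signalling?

Hold off listing it until you have repeated the comparison with magnesium present. Sucrose supplies no counter-ions, so EGTA leaves your anionic lipids short of counter-charges. That may destabilise the vesicles, and calcium would then revive uptake even for an unregulated exchanger.

Prepare fresh proteoliposomes with 5 mM EGTA and about 3 mM ultrapure MgCl₂, and include magnesium during gel filtration and washing. Assay in 5 mM EGTA with and without about 6 mM CaCl₂, matching pH and keeping 1.5 mM free Mg²⁺ in both. Without calcium, total magnesium equals free + total EGTA × free/(Kd + free), using the apparent Kd for your conditions. With excess calcium, nearly all magnesium is free.

Test a version lacking the EF-hand extension alongside. If it is inactive without calcium, increase magnesium until uptake plateaus. Include a folded mutant with alanines at the calcium-coordinating positions, and express rates per mole of incorporated protein.

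List the candidate only if the wild type still responds and both controls do not. This artefact is known from one mitochondrial carrier, so your deletion construct provides the check for barley.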